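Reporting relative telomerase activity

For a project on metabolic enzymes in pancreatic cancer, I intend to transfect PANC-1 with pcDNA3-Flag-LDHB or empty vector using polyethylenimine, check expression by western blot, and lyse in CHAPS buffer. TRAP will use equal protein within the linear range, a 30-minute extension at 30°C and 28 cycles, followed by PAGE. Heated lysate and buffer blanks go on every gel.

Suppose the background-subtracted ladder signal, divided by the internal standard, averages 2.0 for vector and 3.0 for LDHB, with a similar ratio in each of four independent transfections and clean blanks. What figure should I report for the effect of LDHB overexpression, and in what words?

Dividing the ladder signal by the internal standard corrects for differences in amplification between tubes, and using equal protein within the linear range lets you compare those ratios directly. Clean heated lysates show that the ladder depends on a heat-sensitive activity, while clean buffer blanks argue against contamination or primer artefacts. With vector set to 1, the LDHB value is 3.0/2.0 = 1.5, which is 150% of control, or a 50% increase.

Could the Flag tag make the protein behave differently from native LDHB? To account for the increase, it would have to give LDHB an effect on telomerase that it otherwise lacks. Flag is only eight hydrophilic residues on the end of a subunit of about 334, and when such a tag does interfere, it usually weakens function, which would tend to shrink the effect. Nothing here suggests that it has, and naming the construct in your report is sufficient.

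For the uncertainty, calculate the LDHB-to-vector ratio within each transfection, take the mean and 95% confidence interval of the four log ratios, and convert back to fold change. Your n is four, regardless of how many lanes you run. Since each transfection gives a similar ratio, the geometric mean will be close to 1.5. Plot the individual values alongside a representative TRAP gel and the expression blot.

Report **1.5-fold**, adding your calculated interval to this wording: "Overexpression of Flag-LDHB increased relative telomerase activity in PANC-1 cells to 1.5 times that of empty-vector controls, a 50% increase, as measured by TRAP and normalised to the internal standard (n = 4 independent transfections)."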